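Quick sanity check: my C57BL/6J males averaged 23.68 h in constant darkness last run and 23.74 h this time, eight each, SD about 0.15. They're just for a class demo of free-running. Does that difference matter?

No, it doesn't matter. The difference is 0.06 h, or under four minutes, and the standard error of that difference is about 0.075 h, so it is well within sampling noise (p is about 0.4). Both means are typical for C57BL/6J males.

Use either run for the demo, or pool them and quote about 23.7 h. Activity will start roughly 18 minutes earlier each day, adding up to three hours over ten days, which students can easily see on a double-plotted actogram.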